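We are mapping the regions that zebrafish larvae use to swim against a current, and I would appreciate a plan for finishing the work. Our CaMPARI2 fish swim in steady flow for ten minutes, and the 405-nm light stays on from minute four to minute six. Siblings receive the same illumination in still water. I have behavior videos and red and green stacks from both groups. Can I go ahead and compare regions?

Yes, the ordinary comparison suits these data. Subsecond light timing becomes a concern when a short flash has to capture one brief burst. In that case, starting around 500-750 ms after the stimulus often labels better than starting immediately, though labs report mixed results and the delay needs testing locally.

Your light comes on four minutes into ongoing swimming and stays on for two more. It covers both the activity and any lag in the indicator, so shifting it by half a second would change essentially nothing.

Register the stacks to an atlas, subtract background and confirm green expression in the regions you care about. Calculate red over green for each region in each larva. Divide by that region's median among the still-water siblings, then take log2, so that a value of one means a doubling. Treat each fish as a replicate and correct for testing many regions. Finally, use the videos to confirm that the fish kept swimming under the light, and interpret enriched regions as associated with sensing flow or swimming against it.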